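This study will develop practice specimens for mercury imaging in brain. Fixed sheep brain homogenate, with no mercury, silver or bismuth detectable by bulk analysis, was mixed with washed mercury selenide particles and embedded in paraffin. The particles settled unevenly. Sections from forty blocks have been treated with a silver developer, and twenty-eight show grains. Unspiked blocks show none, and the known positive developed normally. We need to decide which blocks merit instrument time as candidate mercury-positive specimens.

Autometallography reveals metal sulfides and selenides at amounts far below those needed for laser ablation ICP-MS, but it misses chemical forms that it cannot develop. That is probably why unstained human locus ceruleus often yields metal on ablation, and why such tissue needs both methods in every case. In our blocks, the mercury was added as selenide to fixed material with no detectable metal of interest. There is no appreciable unstainable pool, so we will use the stain as a screen.

We will set aside the twelve unstained blocks and cut adjacent 7 µm sections from the other twenty-eight. We will map mercury-201 with a 50 µm spot, adding phosphorus to show where tissue is present. Thresholds will come from blanks and unspiked homogenate, and cut edges will be excluded.

A block will be accepted if its mercury signal exceeds the threshold in the region that stained. Stained blocks with blank maps will be recorded as probably below the ablation limit. Grains will be attributed to the added mercury selenide without a silver-removal control.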